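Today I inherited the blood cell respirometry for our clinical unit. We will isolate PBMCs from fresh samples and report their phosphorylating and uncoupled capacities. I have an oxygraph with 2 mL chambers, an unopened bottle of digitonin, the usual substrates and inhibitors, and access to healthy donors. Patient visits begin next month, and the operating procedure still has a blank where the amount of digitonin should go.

It is tempting to titrate with rotenone, succinate and ADP and write down the peak. In PBMCs, however, that curve is biphasic and peaks at a dose that drags uncoupled capacity (E) under ADP-stimulated capacity (P). I will use it only to bracket lower doses, and let full runs decide.

1. I will load healthy cells at 5 million/mL or more, within 24 hours of collection. The delay must match the patients' samples, because stored cells become more sensitive to digitonin.
2. Each chamber gets one dose, provisionally 2, 3, 4, 5 or 6 µg/million cells, along with pyruvate and malate.
3. After about 15 minutes, I will add saturating ADP, glutamate and succinate, and read P.
4. I will titrate FCCP gently to find E, watching for overshoot. Oligomycin can depress E, so I will omit it or cap it at 50 nM.
5. I will finish with rotenone and antimycin A, and subtract the remaining rate from both values.
6. The blank gets the dose with E/P nearest 1 at which both rates are still high.

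That last choice matters most. E above P suggests too little digitonin, since FCCP enters cells that ADP cannot. E below P suggests too much, since the chain has just shown it can run faster. If both have dropped compared with lower doses, I have overdosed, however good the ratio looks.

I expect an answer between 3 and 6 µg/million cells. That guidance rests on limited evidence, and the mechanism is unsettled, so I will confirm it in several donors and with each new lot. I cannot assume a cytochrome c test would reveal an overdose.

Once visits begin, I will flag E/P or P/E below 0.8 and report any exclusions. Disease may truly limit phosphorylation, so I will retest unusual patients at neighboring doses without forcing their ratios to 1.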